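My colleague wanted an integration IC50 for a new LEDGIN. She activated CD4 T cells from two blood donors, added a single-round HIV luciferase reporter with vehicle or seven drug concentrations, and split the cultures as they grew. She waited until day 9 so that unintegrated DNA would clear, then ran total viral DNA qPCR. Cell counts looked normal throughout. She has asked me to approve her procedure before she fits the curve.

I would ask for a repeat with an earlier harvest. Reporter-expressing cells appear to be outgrown, so vehicle cultures lose proviruses while drug-silenced ones persist. This can flatten or invert her curve despite normal cell counts, and changing the assay on day 9 DNA cannot repair it.

She should fit vehicle-normalized Alu-LTR copies per cell from around day 3, then measure the same cultures around day 7. Outgrowth is inferred from few donors, so she should check her own by dividing late copies by early copies. A ratio that rises with dose means late counts understate inhibition.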